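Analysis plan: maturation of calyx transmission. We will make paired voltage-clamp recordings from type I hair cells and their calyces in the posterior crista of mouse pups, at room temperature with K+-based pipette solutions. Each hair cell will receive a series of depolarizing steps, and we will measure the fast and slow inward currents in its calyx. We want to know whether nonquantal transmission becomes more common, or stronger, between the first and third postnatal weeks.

Inclusion will depend on the hair cell electrode. In this preparation, stepping a pipette that has lost its seal can still evoke graded, time-locked calyx currents with fast and slow parts. If seals fail more often at one age, accepting every responsive calyx could create a false developmental trend.

Before and after each protocol, we will turn off leak subtraction and whole-cell cancellation, apply ±10 mV steps around −100 mV, and collect a raw series from −130 to 0 mV in 10 mV increments. The hair cell must show a seal above 100 MΩ, membrane capacity transients and nonlinear voltage-gated currents. Any cells filled with 4-AP will be judged on seal and transients alone, since the drug removes most of those currents. Changing to a K+-free solution, which is not known to prevent the false response, will earn no exemption.

Exclusions will be reported by age and will count as neither responders nor nonresponders. We will calculate prevalence and amplitude only from protocols bracketed by two passing checks.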